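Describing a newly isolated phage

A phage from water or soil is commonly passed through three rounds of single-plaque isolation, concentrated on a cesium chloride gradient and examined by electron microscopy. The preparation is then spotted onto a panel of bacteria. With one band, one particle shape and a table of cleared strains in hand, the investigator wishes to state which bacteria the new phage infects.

At this stage, the table describes the stock. Genomically distinct phages can look identical, share a band and reappear together in individual plaques, and such a mixture may lyse the hosts of either member. This failure of purification is documented, but its frequency and cause are unknown.

A claim about a single phage therefore requires sequencing. Extract DNA from nuclease-treated particles of the assay stock, sequence it deeply and assemble all clean reads de novo. Above all, examine every viral contig and the unmapped reads. Each complete genome with its own terminase, portal and capsid genes represents a phage. When one genome explains essentially all viral reads, the stock is single within the limit of detection.

When several emerge, screen fresh single-plaque lysates with primers specific to each, and include uninfected host to reveal a resident prophage. Propagate and resequence lysates bearing one marker, and report inseparable markers as co-occurring phages. Verify each cleared strain by dilution plating and, for mixtures, use genome-specific quantitative PCR to identify which member multiplies.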